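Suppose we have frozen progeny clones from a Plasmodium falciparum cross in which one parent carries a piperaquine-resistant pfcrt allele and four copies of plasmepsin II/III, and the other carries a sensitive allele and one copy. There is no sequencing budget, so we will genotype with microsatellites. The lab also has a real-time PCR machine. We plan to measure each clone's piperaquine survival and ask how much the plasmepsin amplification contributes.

Start with what a clone inherits. Microsatellites identify the parent that supplied the DNA beside the array. Progeny with the amplified parent's microsatellites carry anywhere from one copy to several, often fewer than that parent, so dosage needs its own measurement.

PCR can supply it. At full efficiency, product doubles each cycle, so twice the template reaches threshold one cycle sooner. Let ΔCt be the threshold cycle for plasmepsin II minus that for a single-copy gene. With both reactions near full efficiency and a known one-copy line as calibrator:

copies = 2^−(ΔCt of clone − ΔCt of calibrator).

Now let each copy add b to survival within a pfcrt background. The parents' three-copy difference is worth 3b. If the two microsatellite classes differ by an average of D copies, their contrast is worth Db. The marker therefore retains f = D/3 of the effect. Required sample size varies roughly with the inverse square of an effect, so if D were 1, you would need about nine times as many clones.

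Finally, b depends on background. Extra copies further reduce sensitivity where pfcrt is piperaquine-resistant, and pooling backgrounds can blur that. The procedure follows:

1. Run quantitative PCR on every phenotyped clone. Use DNA from the assayed culture, because counts vary even within cloned cultures.
2. Plot copies by microsatellite haplotype and calculate f.
3. Tabulate copies by pfcrt allele to find poorly represented combinations.
4. Regress survival on copies within each allele, giving each slope a confidence interval.
5. Test both marker and copies under the scan's model and genome-wide threshold. Attribute a missing peak to their mismatch only if copies fit clearly better and pass where the marker fails. If neither passes, leave the cause open.

Use the slopes from step 4 as your estimate of what each extra copy contributes.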